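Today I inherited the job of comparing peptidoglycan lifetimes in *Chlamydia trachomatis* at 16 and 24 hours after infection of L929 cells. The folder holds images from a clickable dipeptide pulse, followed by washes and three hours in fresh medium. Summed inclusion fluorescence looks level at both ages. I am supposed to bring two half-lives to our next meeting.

Before fitting anything, I need to know whether labeling ended at the wash. If the bacteria kept a pool of probe, these level curves could reflect fast loss balanced by fresh incorporation. Adding unlabeled D-Ala-D-Ala would not reliably stop that input.

I will test whether 125 µM MP265, given with the probe, prevents labeling at both ages. Then I will run inhibitor, vehicle and competitor chases side by side. Loss could take only tens of minutes, so I need samples at 0, 5, 15, 30, 45 and 60 minutes before going hourly.

Extra wells will get one hour of inhibitor and then 30 or 60 minutes of plain medium. If they light up again, I have active bacteria and a reservoir.

For each age, I will fit the blocked, background-subtracted inclusion totals to L(t) = A·exp(−kt) + C and calculate ln(2)/k. I also need a counterstain, a viability assay, and a repeat with 75 µM A22, which is more toxic. My slide must say "during synthesis arrest," because blocking synthesis might change degradation too.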